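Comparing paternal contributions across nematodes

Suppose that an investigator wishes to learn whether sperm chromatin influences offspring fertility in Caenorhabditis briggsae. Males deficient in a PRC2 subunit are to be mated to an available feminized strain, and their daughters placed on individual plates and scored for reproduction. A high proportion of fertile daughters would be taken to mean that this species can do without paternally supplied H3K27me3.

Run a cross known to reveal a paternal effect alongside the new one. In C. elegans, mes-3 homozygous males and mes-3/+; fem-2(ts) mothers produce mostly sterile hermaphrodites, including those with a functional mes-3 allele. Both mutations in the mother are reportedly required, so a female chosen for convenience may conceal a defect.

To prepare the reference, propagate mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. Move L4 hermaphrodites to 24 °C and mate their feminized, GFP-positive daughters to first-generation GFP-negative males, or to heterozygous control males, both raised at 15 °C. Rear progeny at 15 °C and compare sires within each progeny genotype.

The result is established for that species, allele, background and temperature regime. In C. briggsae, the corresponding design is a starting point: use feminized mothers heterozygous for the PRC2 mutation, control their temperature history, and check whether homozygous sires give more sterility than heterozygous sires. A working reference verifies handling and scoring, although it cannot show that the new mothers are sensitized. If their daughters remain fertile, vary maternal background and temperature before claiming a species difference.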